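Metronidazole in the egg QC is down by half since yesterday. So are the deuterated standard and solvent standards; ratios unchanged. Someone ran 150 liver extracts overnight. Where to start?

Start at the ion source, which the liver extracts have most likely fouled. Solvent standards falling too rules out your egg extraction, and unchanged ratios point to a general loss of sensitivity.

Before dismantling anything, inject a fresh vial of standard and compare pressure, retention time and peak shape with yesterday's. Check that the overnight user hasn't changed the probe position, tune file or mobile phases. Then put the instrument in standby, let the source cool, and clean the spray shield and cone or curtain plate according to the manual, usually with water and methanol. Inspect the spray needle and replace it if it's crusted or spraying unevenly. Reinject the same vial.

If the signal is still down, infuse tuning solution and compare it with the last good record. A low infusion signal puts the fault in the mass spectrometer, so clean the transfer capillary or inlet next, venting if your model requires it. If that fails, or the signal fades during infusion and recovers briefly after a polarity switch, the ion optics are probably dirty and may need an engineer.

A normal infusion signal points to the LC. If the liver went through your column, lipids may be bleeding off and suppressing ionisation. Change the guard and flush to waste with acetonitrile and isopropanol for 30 minutes or so, after washing out any buffer, or try a spare column for a quicker answer. The remaining suspect is a partly blocked injector needle or a leaking seat. Purge it, then weigh a vial before and after ten injections to check the volume drawn.

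Results from today may still be usable, since the deuterated standard compensates, but only if the lowest calibrant and qualifier ions pass and you meet your internal standard area limits. Repeat negatives and borderline samples otherwise. For future liver runs, divert the solvent front and column wash to waste, and finish with a wash and a check standard.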